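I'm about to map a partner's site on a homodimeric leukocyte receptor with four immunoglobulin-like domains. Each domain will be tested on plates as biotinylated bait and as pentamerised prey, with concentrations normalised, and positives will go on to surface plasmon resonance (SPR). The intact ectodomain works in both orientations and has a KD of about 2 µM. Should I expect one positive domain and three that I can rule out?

Most people would ask whether micromolar binding is too weak for a plate, but your intact ectodomain shows that the assay can detect this interaction.

That control, however, vouches for an assembled molecule, and your samples are parts of one. A test validated on the whole can overlook a part that still does the job, and when only positives get a second measurement, the oversight becomes permanent. In your case, separating the domains may break the dimer, which clustering five copies needn't rebuild. You could get one positive, but you could also get four blanks and wrongly decide that no single domain suffices.

The correct domain can be negative in both plate orientations and nevertheless bind on an SPR chip with close to the intact affinity. Dense capture might let fragments pair again, or the absence of washes might explain it. Neither has been shown, and there is too little evidence to give you odds.

So record a blank as "not detected in this assay", and take all four domains to SPR before engineering anything. Capture roughly 150 response units of tag-only reference on streptavidin, scaling each fragment and the ectodomain by its mass relative to the tag. Flow freshly gel-filtered monomeric partner at 20 µl/min, from 0.2 to 20 µM. If a domain's reference-subtracted response saturates with a KD near the ectodomain's, place the main site there, whatever its wells showed.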